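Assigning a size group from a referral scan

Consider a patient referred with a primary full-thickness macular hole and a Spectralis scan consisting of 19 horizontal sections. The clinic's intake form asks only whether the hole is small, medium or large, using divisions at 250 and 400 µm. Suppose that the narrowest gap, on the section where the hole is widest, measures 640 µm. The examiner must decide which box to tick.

Near a boundary, scan pattern can decide the category. Rasters of this kind run some 50 µm below radial scans on average, so a hole reading 385 µm would warrant measurement on the widest section of a centered radial scan. This hole, however, is already 240 µm above the upper boundary. A larger radial value would leave it in the same group, and the margin far exceeds ordinary disagreement between readers. Since only the category is wanted, no further imaging is needed. The examiner records 640 µm, notes the horizontal mode and ticks "large."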